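On a nonstick coating, a polymer film slides as it levels. A fit that forbids sliding explains the extra speed by lowering viscosity, and still looks excellent. Similarly, fixing a borrowed line width when fitting magnetic resonance spectra may inflate electron hopping rates. In the film, and perhaps in the spectra, the free parameter compensates for the frozen one.

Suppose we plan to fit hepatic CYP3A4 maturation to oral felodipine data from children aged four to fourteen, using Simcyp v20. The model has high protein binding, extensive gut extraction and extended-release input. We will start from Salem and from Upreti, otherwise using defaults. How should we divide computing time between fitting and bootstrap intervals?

Our frozen parameter is intestinal maturation. Too little gut activity would inflate fitted liver activity, and every bootstrap replicate would inherit that bias.

In v20, Salem loads a maturing gut and Upreti loads no gut ontogeny. For oral tacrolimus, default Upreti can overpredict AUC about twofold, while using it in both organs may nearly correct this. The evidence is slight and labs disagree, so felodipine needs its own test before any bootstrapping.

1. Record the intestinal settings after each hepatic selection.
2. Fit both liver profiles with maturing, flat and Upreti gut curves entered explicitly, holding CYP3A5 ontogeny fixed.
3. Export abundance and gut availability by age to confirm what changed.
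4. Bootstrap if the liver estimates agree across gut curves. Otherwise, report their spread and state that the oral data cannot identify hepatic maturation.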